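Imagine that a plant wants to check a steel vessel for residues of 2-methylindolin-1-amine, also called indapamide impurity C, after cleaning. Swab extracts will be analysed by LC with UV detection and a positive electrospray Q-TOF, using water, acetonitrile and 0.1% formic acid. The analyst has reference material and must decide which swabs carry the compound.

Which masses should the analyst extract, and why?

She should extract both 147.0917 and 149.1073, initially within ±0.003 Da. The compound may give mostly the lighter ion and little [M+H]⁺, so a search at 149.1073 alone could make a dirty vessel seem clean.

How does she pick the one to measure?

She injects newly dissolved reference in full scan at low collision energy and compares both traces with the main UV peak. If both align with it, she tries 147.0917 first, keeping whichever gives the better reproducible signal-to-noise ratio in spiked swab extract. If 147.0917 is absent or out of line, she uses 149.1073. If it appears alone, she uses it after verifying the reference by NMR or with a new lot.

Would any peak at 147.0917 make a swab positive?

No, because protonated 2-methylindol-1-amine has an identical formula. She should confirm that this aminoindole separates, if it is available, and report impurity C on those swabs whose peak matches the reference in retention time.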